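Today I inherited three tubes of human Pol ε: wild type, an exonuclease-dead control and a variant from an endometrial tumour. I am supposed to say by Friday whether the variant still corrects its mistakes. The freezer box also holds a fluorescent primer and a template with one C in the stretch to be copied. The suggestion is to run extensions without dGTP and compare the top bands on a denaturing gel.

First I need a template on which my controls will differ, and C is a poor bet. With no dGTP and the rest at 200 µM, normal Pol ε readily puts A opposite C and carries on, roughly matching the exonuclease-dead protein. A defective variant could look healthy. Changing the neighbouring bases or dropping to 80 µM is unlikely to rescue the comparison.

1. I will order three more templates, with a unique A, G or T, and leave out dTTP, dCTP or dATP respectively. My verdict will rest on these. C stays only because it can expose a strong mutator like P286R.
2. I will match the proteins by synthesis with all four dNTPs.
3. Each reaction gets 200 µM of each remaining dNTP, since physiological levels can erase the gap between controls. Primer-template goes in at several hundred times the enzyme concentration, so stalled strands seldom get a second attempt.
4. I will stop aliquots after one, two, three and four minutes at 37 °C. Percent bypass is 100 × full-length / (full-length + stalled), with unused primer excluded.
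5. Before averaging, I need growing products, plenty of spare primer and a flat percentage. If it climbs, I will cut enzyme or time.

Should wild type read through heavily, I will check that it trims a mismatched primer without dNTPs and try independent nucleotide and template batches. Next I would extend a biotinylated primer, capture it on streptavidin, treat with exonuclease VII, heat off the template and sequence alongside a four-dNTP control. G opposite C would suggest stray dGTP or leftover template. A would fit misincorporation, though deaminated C gives that too.

The evidence covers few sequence contexts and other labs report mixed outcomes, so tomorrow I will pilot both controls on all four templates. Friday's answer will be a relative ranking, with no claim about mutation rates in the tumour.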